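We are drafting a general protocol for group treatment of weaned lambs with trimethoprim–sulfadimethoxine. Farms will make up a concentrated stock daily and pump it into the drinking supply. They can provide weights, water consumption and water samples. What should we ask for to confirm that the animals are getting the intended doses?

Require separate results for the two drugs, from the water the lambs actually drink. Neither a smooth-looking stock nor satisfactory sulfadimethoxine vouches for trimethoprim, most of which can be absent at the trough. How widespread this is beyond one product and system remains unsettled.

Have farms sample several troughs before every renewal and 1, 4, 8 and 12 hours following it. Compare results with targets, and compute doses as concentration times consumption per kilogram.

Where trimethoprim is low but needed, keep fresh stock in clean glass for 12 hours at farm temperature, beside a fully dissolved trough-strength control. Centrifuge both, then assay trimethoprim in the supernatants and same-batch trough water against their targets. A low control means checking assay, storage and product. Otherwise, low stock supernatant shows loss without pipes, so try weaker stock or another product. If only the trough is low, inspect the pump and try cleaning the lines. If nothing is low, retest before renewal. These fixes are unproven, so reassay afterwards.

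Because oral trimethoprim hardly enters weaned lambs' bloodstream, offer sulfadimethoxine alone through a 10% pump as the simpler option.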